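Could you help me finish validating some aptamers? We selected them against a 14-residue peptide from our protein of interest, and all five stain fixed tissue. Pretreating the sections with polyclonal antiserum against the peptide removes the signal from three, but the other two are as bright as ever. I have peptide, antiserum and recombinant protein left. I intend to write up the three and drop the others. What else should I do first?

Dropping unblocked aptamers is customary, but it assumes that the antiserum covers the whole peptide. Fourteen residues can hold two epitopes, and your antibodies may recognise only one. Extra serum would not fix that.

1. Test for simultaneous binding. Load protein A beads with your blocking antiserum and wash. Incubate half with 3 µM peptide for an hour and half without, then wash three times.
2. Give both preparations each aptamer separately, at 1 µM for an hour, including a blocked one as a negative control. Wash three times, elute with 0.15 M NaOH and neutralise with equimolar HCl.
3. Quantify replicates by real-time PCR against standards. Divide copies recovered with peptide by copies recovered without. Enrichment of only the unblocked aptamers supports a separate epitope.
4. Pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant protein, and stain with the mixture. The signal should fall, while an unrelated aptamer's should hold.
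5. Confirm endogenous binding by aptamer pull-down and antibody blot.

Keep candidates that pass. Until then, call their specificity unresolved. Excluding additional targets is better done with knockout tissue.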